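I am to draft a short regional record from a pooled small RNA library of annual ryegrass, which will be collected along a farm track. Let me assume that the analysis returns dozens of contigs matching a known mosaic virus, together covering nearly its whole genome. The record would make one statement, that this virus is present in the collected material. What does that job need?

My first thought is whether I need a round of RT-PCR. Pooled grass libraries get people into trouble when an empty result is read as absence, or when reads are turned into numbers of plants. Sequencing can overlook a virus in a pool where most plants test positive, and read abundance does not follow the infected share. If I were clearing a site or giving a percentage, I would screen every pool by RT-PCR and then test individuals from the positive ones.

But what am I actually claiming? Only presence, and I would have dozens of contigs spanning almost the entire genome. That meets a common working rule, with at least one contig and over 60% coverage. Positive sequencing calls in grasses stand up when checked by RT-PCR. No part of my sentence rests on a negative library or on a count, so testing plants one at a time would answer a question the record does not ask.

I will report the virus as present on the sequencing evidence, giving the contigs and coverage in support.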